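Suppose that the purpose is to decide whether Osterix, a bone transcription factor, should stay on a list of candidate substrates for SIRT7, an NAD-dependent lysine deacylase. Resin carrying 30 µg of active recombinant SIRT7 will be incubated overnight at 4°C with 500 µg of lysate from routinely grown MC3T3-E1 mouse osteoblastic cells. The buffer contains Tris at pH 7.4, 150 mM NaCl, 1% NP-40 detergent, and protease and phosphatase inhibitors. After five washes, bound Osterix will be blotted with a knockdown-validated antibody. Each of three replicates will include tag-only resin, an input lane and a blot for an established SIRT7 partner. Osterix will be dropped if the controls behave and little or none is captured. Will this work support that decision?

Dropping Osterix after an empty pull-down assumes that a substrate must stay attached to its enzyme. Some other explanations for an empty lane are well covered. The input and validated antibody will show whether Osterix was extracted and is detectable, while the established partner will show that immobilised SIRT7 can bind protein. Sticking to the support could produce a misleading band, but tag-only resin would reveal that.

The lifetime of the complex is harder to dismiss. An enzyme must release what it acts on, and many enzyme-substrate pairs have micromolar affinities. If we take a dissociation constant of 10 micromolar and an association rate of 100,000 per molar per second, the complex lasts about a second. Abundant SIRT7 and overnight incubation favour loading, but neither prevents loss during five washes. A stable partner could survive those washes while a perfectly good substrate disappears.

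We also need Osterix to carry the acyl group that SIRT7 would recognise. In routinely grown cells, only a small share may be modified, and the buffer contains no deacylase inhibitors to preserve that share overnight. Without added NAD, the bait should turn over little substrate, but zinc-dependent deacetylases in the lysate need no NAD. The input lane reports total Osterix, so it could look strong even if the relevant form were absent. Either problem could leave every control looking right.

This work will therefore not support dropping Osterix. We are confident that a negative would be inconclusive, although we cannot predict whether Osterix is a substrate. We should base the decision on a direct deacylation assay, incubating immunopurified Osterix with SIRT7 and NAD and measuring lysine acylation relative to total Osterix. We need to confirm that the starting material is acylated, preparing it with deacylase inhibitors and washing them out before the reaction. We should also run a matched reaction without NAD, so that any loss can be attributed to sirtuin activity.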